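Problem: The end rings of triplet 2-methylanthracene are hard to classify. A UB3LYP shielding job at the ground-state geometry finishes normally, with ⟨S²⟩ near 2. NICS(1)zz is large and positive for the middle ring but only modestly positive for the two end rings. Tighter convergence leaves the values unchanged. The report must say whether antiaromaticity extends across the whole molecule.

Recalculate the triplet shieldings with CASSCF-GIAO (gauge-including atomic orbitals), activating all fourteen ring π electrons in fourteen orbitals. Relative to this level, UB3LYP inflates NICS(1)zz in small acene triplets by around 10–30 ppm, enough to make nonaromatic rings appear antiaromatic. Good spin purity offers no protection.

If resources are short, run UHF-GIAO with unchanged geometry and basis, because it typically deviates in the reverse direction. Retain matching labels, and report modest values of opposite sign together as probably nonaromatic. The offset is not established for substituted acenes, so recalculate each compound.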